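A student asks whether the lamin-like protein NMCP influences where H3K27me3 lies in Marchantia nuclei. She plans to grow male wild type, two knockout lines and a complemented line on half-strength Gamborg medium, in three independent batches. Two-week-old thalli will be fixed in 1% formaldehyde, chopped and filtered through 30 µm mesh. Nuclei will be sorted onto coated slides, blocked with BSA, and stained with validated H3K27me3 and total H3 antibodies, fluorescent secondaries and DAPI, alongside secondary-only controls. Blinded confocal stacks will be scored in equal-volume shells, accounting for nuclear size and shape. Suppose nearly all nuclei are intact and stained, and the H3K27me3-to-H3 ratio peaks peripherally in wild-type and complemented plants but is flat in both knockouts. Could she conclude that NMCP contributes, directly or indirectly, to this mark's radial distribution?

I want to know whether preparation alone could flatten the profile in nuclei lacking NMCP. Losing a lamina protein may make nuclei fragile, so chopping, filtering and sorting could damage them or select an unusual surviving subset. Here, though, formaldehyde crosslinks the chromatin before any mechanical step, and nearly all nuclei are intact and stained. A 30 µm mesh is also much wider than typical Marchantia thallus nuclei, so I see little room for selection by size.

The coated slide could do more than hold the nuclei, since softer ones might spread on it and blur the distinction between edge and centre. Prior fixation limits that, and the analysis uses three-dimensional stacks with equal-volume shells while accounting for size and shape. That makes flattening an unlikely explanation for complete loss of the peak.

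I next consider the staining. Crosslinking can hinder antibody entry and create a false bright rim, which might vanish in a more permeable mutant. But 1% formaldehyde is mild, the nuclei are isolated, and the total H3 antibody faces much the same barrier. Dividing by H3 also accounts for chromatin simply being denser at the edge. Chloroplast debris could add peripheral fluorescence, and BSA or the coating could contribute background, but secondary-only controls would expose these. The sex chromosomes differ in chromatin content, yet using males throughout keeps that constant.

Finally, I ask whether making the lines could have caused the difference. Two knockouts agreeing, with the pattern restored by complementation, argue strongly against unrelated mutations or transformation effects. Altered growth or nuclear organisation might lie between NMCP and the mark, but her wording allows such indirect routes and does not claim physical tethering or movement of particular genes.

I think the remaining risk of an artefact is low, and I would go ahead as planned. Given those results, I am fairly confident she could conclude that NMCP contributes, directly or indirectly, to the radial distribution of H3K27me3 in these thallus nuclei.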